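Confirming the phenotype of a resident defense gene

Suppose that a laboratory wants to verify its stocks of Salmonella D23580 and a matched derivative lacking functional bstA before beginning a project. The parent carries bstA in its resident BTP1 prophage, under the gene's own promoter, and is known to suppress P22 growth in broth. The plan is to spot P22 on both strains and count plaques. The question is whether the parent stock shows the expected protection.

The important detail is that this is a natively expressed BstA whose protection against P22 is already known in broth. Plates can understate BstA defense when the gene is induced from the chromosome in laboratory enteric hosts such as E. coli, where phage multiplication in liquid frequently reveals stronger protection. Such experiments call for both assays. For native BstA in D23580 against P22, the two assays agree that the cells are protected, so an ordinary plaque assay answers the question.

Work under the containment approved for this Salmonella strain. Begin by growing three independent cultures of each stock in LB, each from a separate colony. Use the matched derivative as the reference, because an unrelated strain could differ in its surface receptors or other defenses.

Adjust the cultures to the same density. Mix 100 μL of each with about 4 mL of molten soft agar, cooled to roughly 50°C, and pour it over an LB plate. No inducer is needed. While the lawns set, prepare a tenfold dilution series of P22, changing tips at each step. Place 10 μL of each dilution on every lawn, along with a spot of diluent alone. Let the spots dry and incubate overnight at 37°C.

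Count plaques at a dilution where they are distinct. Clearing in a concentrated spot cannot be counted and does not by itself demonstrate productive infection. Multiply each count by its dilution factor and divide by 0.01 mL to obtain PFU/mL. Then divide the titer on the parent by the titer on the derivative to obtain the efficiency of plating. If the parent shows no plaques, report the efficiency as below the detection limit.

When P22 plates well on the derivative and consistently much less well on the parent, record the protection as confirmed and begin the project without adding a liquid assay.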